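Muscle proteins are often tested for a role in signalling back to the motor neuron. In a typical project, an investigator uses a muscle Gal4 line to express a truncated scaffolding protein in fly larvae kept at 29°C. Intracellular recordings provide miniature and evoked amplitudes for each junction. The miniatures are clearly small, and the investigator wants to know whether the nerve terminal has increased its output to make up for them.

Measure compensation against heterozygous driver-only larvae reared in the same incubator, and confirm any failure at 25°C. Wild type is a misleading reference because warm-reared driver larvae may already have quanta about a third smaller and release about half again as many. That increase would be wrongly credited to the transgene. Demanding a difference from both controls is also unsafe, since lost compensation can restore wild-type quantal content.

Obtain quantal content by dividing each junction's mean evoked amplitude by its mean miniature amplitude. Divide the experimental group's quantal size and content by the driver's values to obtain m and q. When m falls, q ≈ 1/m indicates full compensation, q between 1 and 1/m indicates partial compensation, and q ≤ 1 indicates no additional compensation. Use wild type to assess the driver-only and transgene-only controls.

The cooler repeat matters because a receptor impairment that is fully offset at 25°C can go uncompensated near 30°C. Verify that expression persists, and include a comparable receptor impairment as a positive control. These temperature limits rest on little evidence and should be established for each stock.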